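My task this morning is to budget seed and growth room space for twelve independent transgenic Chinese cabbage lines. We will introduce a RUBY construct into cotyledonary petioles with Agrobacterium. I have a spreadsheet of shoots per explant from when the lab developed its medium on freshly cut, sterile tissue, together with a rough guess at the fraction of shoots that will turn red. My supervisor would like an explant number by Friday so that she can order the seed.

Shoot counts from uninfected explants overstate what the same tissue will produce after infection. I should expect to lose roughly one to two thirds, so multiplying the spreadsheet yield by a guessed red fraction could leave us badly short. I need to protect regeneration first and base the budget on an infected pilot.

1. I will germinate sterilised seed on 50 µM tenoxicam, with a solvent control alongside. The drug belongs in the germination medium alone, where it may give about a third more shoots. Adding it during co-cultivation or shoot induction is unlikely to help.
2. I will dip the cut petioles for about two seconds in Agrobacterium at an OD600 of 0.2, then co-cultivate for three dark days at 23 °C. Some explants will stay uninfected to show what infection costs.
3. I will compare our usual NAA with several higher levels on the inoculated tissue, because infection can raise the optimum. Cytokinin, silver nitrate and the antibiotic against Agrobacterium will stay constant. RUBY lets me omit kanamycin and hygromycin, which would cost more shoots.
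4. I will aim for three replicates of 50 explants per treatment, about ten per plate, at 25 °C with 14 hours of light.
5. At 25–30 days I will count all shoots and red shoots, record their source explants, and root and genotype the red ones.

Shoots from one explant may share an event, so I will count at most one line from each. For the best treatment, p equals explants yielding a confirmed rooted plant divided by explants inoculated. We need 12/p explants on average, and I will add a margin for chance and failed germination.

Evidence for the tenoxicam gain is thin, and its size refers to total shoots, so I cannot assume a third more lines. Friday's order will cover the pilot, and the final order will follow from p.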